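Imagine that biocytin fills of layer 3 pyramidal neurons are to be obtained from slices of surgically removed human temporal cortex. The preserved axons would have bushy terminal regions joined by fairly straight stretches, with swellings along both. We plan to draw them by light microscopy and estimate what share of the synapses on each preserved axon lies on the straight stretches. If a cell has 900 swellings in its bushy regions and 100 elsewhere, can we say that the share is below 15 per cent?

Start with what produces a mark on the drawing. The label fills the axon, so any local widening appears as a swelling. A synaptic bouton makes one, and so does a bulge containing mitochondria but no vesicles. Conventional light microscopy cannot resolve the structures that distinguish them, so the count is the sum of both kinds.

The mixture need not be uniform. In peroxidase-filled superficial pyramidal cells of adult cat primary visual cortex, almost all cluster boutons form synapses, but only about half the swellings on linking segments do. For human biocytin fills, one synapse per swelling is therefore an assumption to check, and the cat values serve as a starting point.

1. Since the compartments could have different synaptic fractions, tally them separately at 100×. Call the cluster count C and the linking count L.

2. Include very small swellings. Size rather than location may predict which are synaptic, so discounting a tally that already omits them could remove the same bulges twice.

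3. Multiply each tally by its synaptic fraction. Taking about 1 for clusters and f for linking stretches gives a total of C + fL.

4. Divide to obtain the linking share, fL/(C + fL). When L is small, f hardly affects the total but changes the share almost in proportion.

5. Since the drawing cannot supply f, vary it from 0.4 to 1. For the supposed cell, the share runs from 40/940, about 4 per cent, to 100/1,000, or 10 per cent.

6. Where a cell's range crosses the threshold, measure the fractions. Re-section samples from both compartments at 60 nm for serial electron microscopy, and score each mapped swelling for vesicles and a postsynaptic density. Keep results separate by size, cell and myelination, because pooling may hide differences.

This cell stays below 15 per cent throughout. Report a share of about 4 to 10 per cent, stating the weights assumed.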